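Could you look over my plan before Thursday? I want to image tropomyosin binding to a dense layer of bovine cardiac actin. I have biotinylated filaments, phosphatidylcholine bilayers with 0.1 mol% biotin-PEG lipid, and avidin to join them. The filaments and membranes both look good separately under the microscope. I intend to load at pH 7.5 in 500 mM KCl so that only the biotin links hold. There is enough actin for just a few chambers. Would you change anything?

Yes, load at 50 mM KCl. Positive avidin attracts negative actin, bringing biotin within reach of its pockets. Screening that pull can leave the membrane almost bare at 1 M. Intermediate concentrations are less certain, but 500 mM risks a sparse layer. If you need high salt, use neutravidin, which also works at low salt, or acidic native streptavidin, which needs 0.5–1 M.

Reserve one chamber for biotin-blocked avidin at 50 mM to test specificity. If many filaments stay there, move to neutravidin. Check retention in your tropomyosin buffer too.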